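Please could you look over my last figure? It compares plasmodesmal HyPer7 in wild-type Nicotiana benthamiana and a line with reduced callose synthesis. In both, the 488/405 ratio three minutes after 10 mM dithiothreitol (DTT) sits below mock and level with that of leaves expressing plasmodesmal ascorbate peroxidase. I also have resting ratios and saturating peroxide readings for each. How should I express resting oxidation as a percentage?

The standard approach scales each genotype between its own DTT and peroxide readings, and its weakness is that DTT can oxidise HyPer7 in plants with altered redox balance, inflating the minimum. In both of your genotypes, however, DTT takes the ratio below mock and as low as ascorbate peroxidase does, so that problem is absent. Go ahead as usual. For each genotype, use the DTT mean as Rmin and the saturating peroxide mean as Rmax, then calculate 100 × (R − Rmin)/(Rmax − Rmin). Label the result as an oxidation index.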